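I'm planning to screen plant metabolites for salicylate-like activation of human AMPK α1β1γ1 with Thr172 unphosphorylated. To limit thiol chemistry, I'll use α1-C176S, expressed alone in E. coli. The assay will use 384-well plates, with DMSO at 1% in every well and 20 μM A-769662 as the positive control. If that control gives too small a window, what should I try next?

Most people would suspect a solvent mismatch, but your DMSO is the same throughout. I would look at the mutation, which you have chosen to remove one property on the assumption that the rest survive. A residue can support several activities, and their loss is easily misread as a need for the property you targeted. An alanine put into phospholipase D1 to prevent phosphorylation reportedly eliminates resting activity as well. Nobody knows why, but it makes phosphorylation look more important than it is.

In your case, the extra loss should weaken the very pocket you are screening. You could conclude that activators need the thiol, or miss real hits.

Wild-type made in E. coli is about 60% autophosphorylated on β1-Ser108, which stabilises that pocket. C176S has no detectable phosphate there, but remains regulatable. First try A-769662 plus AMP, which should show synergy if your protein is sound. CaMKK2 would phosphorylate Thr172, so for your purpose use ULK1 and MgATP, starting with 30 minutes. Verify that pSer108 appears without pThr172. Then check that activation by 20 μM A-769662 or 10 mM salicylate exceeds that of a control without ULK1. Since ULK1 also modifies other sites, include an S108A version before attributing the improvement to Ser108.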